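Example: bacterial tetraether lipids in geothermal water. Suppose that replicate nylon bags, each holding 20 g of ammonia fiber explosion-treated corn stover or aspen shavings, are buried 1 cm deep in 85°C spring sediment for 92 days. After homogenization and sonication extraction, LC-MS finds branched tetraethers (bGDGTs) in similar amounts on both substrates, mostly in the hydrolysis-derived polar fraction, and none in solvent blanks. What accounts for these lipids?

Branched tetraethers are bacterial membrane lipids, so the question is whether they formed in the bags or arrived from elsewhere. Solvent blanks exclude laboratory reagents, but not the starting substrates. Plants do not make these lipids, although adhering soil could supply some, particularly on stover. To explain the result, however, dirty field residue and comparatively clean wood would need similar loads, mostly retaining polar head groups through 92 days at 85°C. Soil-derived material is usually dominated by core lipids, and hot water favours head-group loss, so inheritance is probably minor. Extracting unincubated substrate would quantify it.

Fine sediment could also enter the mesh and bring lipids with it. This would have to be substantial to dominate, and old detrital material should again contribute mainly core lipids. Living sediment cells could contribute polar lipids, so comparison with adjacent sediment would help to size that share.

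The likeliest source is therefore thermophilic bacteria that colonised the bags and produced bGDGTs in the spring. The predominance of the polar fraction supports living or recently living cells. Similar amounts suggest that both substrates supported the producers, but do not identify them or show that they digested lignocellulose themselves.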